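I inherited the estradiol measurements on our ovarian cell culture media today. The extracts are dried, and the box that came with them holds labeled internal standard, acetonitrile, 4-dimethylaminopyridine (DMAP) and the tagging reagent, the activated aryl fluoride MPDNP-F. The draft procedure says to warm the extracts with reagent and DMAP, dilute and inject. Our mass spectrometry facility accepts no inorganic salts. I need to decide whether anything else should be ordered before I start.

Each peak will come from estradiol that has reacted with the tag, so my sensitivity depends on pairing base and reagent well. DMAP gives reduced yields with dansyl chloride and pyridine-3-sulfonyl chloride. For either of those, I would order quinuclidine and use it in acetonitrile to get the yield that carbonate buffer provides.

My reagent is an activated aryl fluoride, however, and DMAP does promote its reaction with estradiol. I have no reason to buy another base. I will follow the draft, with the usual calibrators, blanks and quality controls.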